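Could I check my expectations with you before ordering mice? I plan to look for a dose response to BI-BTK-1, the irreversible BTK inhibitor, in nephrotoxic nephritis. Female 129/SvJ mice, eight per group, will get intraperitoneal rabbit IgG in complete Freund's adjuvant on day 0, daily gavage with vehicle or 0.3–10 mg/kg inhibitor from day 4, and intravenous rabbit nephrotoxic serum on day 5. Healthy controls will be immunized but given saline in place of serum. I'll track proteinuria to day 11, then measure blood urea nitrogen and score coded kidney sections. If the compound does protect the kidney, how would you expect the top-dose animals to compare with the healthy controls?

Let's follow the sequence. Immunization primes a response to rabbit IgG, and the day 5 serum plants rabbit antibody in the glomeruli. Mouse antibody then binds it, and injury follows largely through Fc receptor activation of myeloid cells, along with complement and T cells. BTK carries Fc receptor signals, so starting on day 4 puts the inhibitor in place before that injury begins.

BTK also serves the B cell receptor, so could we simply be preventing the anti-rabbit response and never inducing disease? To explain strong protection, the drug would have to cut glomerular mouse IgG substantially. But we allow four days of unopposed priming with a powerful adjuvant, and established T cell-dependent responses are relatively tolerant of BTK inhibition. Antibody-secreting cells depend little on BTK, existing IgG persists for days, and the injected rabbit antibody binds regardless. Some fall in titer is possible, but failed induction is unlikely. Measuring terminal anti-rabbit IgG and staining glomeruli for rabbit and mouse IgG will show whether the trigger remained comparable to that in vehicle mice.

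We might also ask whether injury independent of BTK will leave a large residue. Complement and direct antibody binding can cause some protein leakage, especially early or with a heavy serum dose. In this short, inflammation-driven model, however, blocking myeloid activation should remove much of the damage, and irreversible binding should sustain inhibition between daily doses. Our healthy controls also receive adjuvant, so its systemic effects are matched.

If the compound protects, we should expect the 10 mg/kg mice to be close to healthy controls at day 11, with proteinuria and blood urea nitrogen at or near baseline and histology normal or mildly abnormal, despite persisting glomerular IgG deposits. Vehicle mice should be clearly nephritic, with lower doses falling between them and the top dose, and the upper doses possibly reaching a plateau.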